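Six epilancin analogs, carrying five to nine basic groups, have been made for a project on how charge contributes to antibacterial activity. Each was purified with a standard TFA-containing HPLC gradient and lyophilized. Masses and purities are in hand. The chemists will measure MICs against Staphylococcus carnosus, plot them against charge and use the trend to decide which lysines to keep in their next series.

Start with what each point on that plot represents. An MIC reflects both the peptide's structure and the salt tested. After this purification, every basic group can retain a trifluoroacetate, so changing the charge also changes the counterion load. Because retained trifluoroacetate can mask much of an epilancin's potency, even in amounts harmless to bacteria, the trend would mix two effects.

Arithmetic cannot separate them. Counterions add roughly 30% to the peptide's mass, but correcting for that fixes only the concentration. The analogs must all be converted to chloride salts before testing.

Dissolve each in 2 mM HCl at two equivalents, for which mL = µmol of peptide × number of basic groups. Snap-freeze and lyophilize to dryness overnight. Give every analog the same number of cycles, with three as the minimum. Then reconstitute in sterile water, determine concentrations and measure the MICs.

How much each analog benefits is unknown, and replicate assays against reserved, unexchanged portions at equal molarity will tell. Before declaring any lysine essential, check the weak analog for residual trifluoroacetate by ion chromatography.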